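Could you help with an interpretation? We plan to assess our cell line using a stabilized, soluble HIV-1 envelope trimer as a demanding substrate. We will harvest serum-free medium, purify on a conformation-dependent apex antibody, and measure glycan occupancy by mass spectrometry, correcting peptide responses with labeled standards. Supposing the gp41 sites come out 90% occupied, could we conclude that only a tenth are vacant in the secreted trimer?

Most people would question whether the peptide forms ionize equally, but your standards cover that. My concern is that you throw material away and then speak for all of it. If the losses are rich in the thing you are counting, the count falls. Certain staphylococcal surface peptides read low in cleared lysates, possibly because they leave with the debris.

You are counting vacancies, and your discard is the column flow-through. Trimers lacking glycans may fold less well and escape capture, though that explanation is unproven. The cells would get credit for the column's selectivity.

So your conclusion would hold only for the bound fraction. Such an antibody can raise measured occupancy by around 20 percentage points even in gp41, far from the apex, and 10% vacancy could really be 30% or more. The evidence is too narrow for a fixed correction. Express a tagged construct, split at least two independent harvests between antibody capture and tag capture with size exclusion, and report the tag-purified values for secreted trimer.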